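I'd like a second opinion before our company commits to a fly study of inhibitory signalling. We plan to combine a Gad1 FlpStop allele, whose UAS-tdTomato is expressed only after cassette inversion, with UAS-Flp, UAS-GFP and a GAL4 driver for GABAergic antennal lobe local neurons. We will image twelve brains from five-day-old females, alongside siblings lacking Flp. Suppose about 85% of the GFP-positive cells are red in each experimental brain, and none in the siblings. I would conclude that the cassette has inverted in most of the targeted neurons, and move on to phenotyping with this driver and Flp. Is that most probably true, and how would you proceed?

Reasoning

Red fluorescence requires both an inverted cassette and GAL4, while GFP marks the GAL4 population independently of inversion. The red fraction among green cells is therefore the appropriate measure. Siblings without Flp show no red, which makes reporter leak, autofluorescence and GFP bleed-through unlikely explanations at matched imaging settings.

Inversion could have happened somewhere unintended. A germline event would put the inverted cassette in every cell, however, and should make essentially all green cells red. Sporadic early events would tend to vary between animals, unlike a consistent 85% across twelve brains. Transient developmental GAL4 activity could invert the cassette in cells that are later unlabelled, but that would not undermine the count in the targeted neurons.

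The cassette is designed to lock after recombination, so red cells are unlikely to have reverted. Slow tdTomato accumulation or competition among UAS transgenes would mainly cause undercounting. Scoring somata avoids confusing overlapping processes in the neuropil.

The remaining gap lies between inversion and loss of GABA. One inverted copy is enough to make a cell red, so an intact second Gad1 copy could sustain synthesis, and enzyme made before inversion may persist. Neither challenges the stated conclusion, but both affect how a phenotype is interpreted.

It is very probably true that the cassette has inverted in most targeted neurons. Proceed to phenotyping with this driver and Flp, placing the FlpStop allele over a Gad1 null or deficiency and comparing with otherwise matched siblings lacking Flp. If the behaviour or physiology is unchanged, check for GABA loss in the red cells before concluding that their inhibition is dispensable.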